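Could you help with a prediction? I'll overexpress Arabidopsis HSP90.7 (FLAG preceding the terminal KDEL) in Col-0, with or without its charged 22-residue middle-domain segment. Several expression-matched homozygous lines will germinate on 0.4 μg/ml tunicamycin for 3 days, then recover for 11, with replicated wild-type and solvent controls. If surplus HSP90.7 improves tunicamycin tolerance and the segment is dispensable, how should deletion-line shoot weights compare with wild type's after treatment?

Tunicamycin blocks N-linked glycosylation and loads the ER with poorly folded proteins. Seedlings that cope better during the three-day exposure should resume growth sooner, and eleven days of recovery should turn that head start into a difference in shoot weight.

One thing to consider is the FLAG tag. It is shared by your two constructs but absent from wild type, so any harm it did would not cancel in the comparison you are asking about. To erase the benefit, however, it would have to inactivate or mislocalise most of the surplus chaperone. The retrieval receptor needs KDEL at the extreme C terminus, which your design preserves, and a short tag on the flexible tail lies away from the ATPase and main client-binding regions. The endogenous protein also remains present. I see little reason to expect an effect of the necessary size.

The transgenic lines also differ from Col-0 in insertion site and possibly in seed quality or baseline growth. Several independent, expression-matched lines make a shared insertion effect unlikely, and your solvent controls will reveal any general size difference. Expressing each line's treated weight relative to its own solvent control should largely remove that difference. Only a substantial growth penalty from overexpression would hide the protection in raw weights, and nothing here suggests one.

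On your assumptions, the deletion lines should have heavier shoots than wild type after tunicamycin and recovery, and should roughly match the full-length overexpressors. They may still weigh less than their own solvent controls, but they should retain a larger fraction of that weight than wild type does.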